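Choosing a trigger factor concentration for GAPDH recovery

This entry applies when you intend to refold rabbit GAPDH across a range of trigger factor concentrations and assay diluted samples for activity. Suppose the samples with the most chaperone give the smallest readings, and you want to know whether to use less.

Extend the recording before changing the recipe. Extra trigger factor lengthens the lag during which largely folded monomers await assembly, so early rates miss recoverable enzyme. Once the slope stops growing, divide the steepest linear slope by that of an equal amount of native GAPDH.

A decline can survive this correction. Split a low-chaperone sample that lags, and give one assay your maximum chaperone carryover. If nothing changes, investigate the refolding step. If only the lag grows, keep the corrected yields. If the final slope falls, make carryover equal in every assay.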